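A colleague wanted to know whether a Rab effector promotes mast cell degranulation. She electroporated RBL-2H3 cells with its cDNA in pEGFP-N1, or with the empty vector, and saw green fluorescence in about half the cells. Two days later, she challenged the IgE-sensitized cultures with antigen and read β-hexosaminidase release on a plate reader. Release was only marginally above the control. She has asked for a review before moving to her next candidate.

She should keep this candidate for now. The nonfluorescent cells secrete into the same supernatant, so her assay loses about half of any real effect.

Her vector confers neomycin resistance, which offers a remedy within the same two days. Although stable lines take a week or more, one day of G418 can bring these cultures to nearly 90% positive.

She should electroporate at least twice as many cells, allow 24 hours of drug-free recovery, and apply 0.6 mg/ml G418 from 24 to 48 hours. The empty-vector culture needs identical treatment. She should then wash off dead cells, replate equal numbers of viable survivors, sensitize and stimulate. Release is supernatant activity divided by supernatant plus lysate activity, and each construct needs unstimulated wells, which should typically read below 3%.

Support for this schedule comes from one laboratory, so she should confirm enrichment by flow cytometry and western blot. If Munc13-4, a known enhancer, raises release under these conditions while her candidate does not, moving on will be reasonable.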